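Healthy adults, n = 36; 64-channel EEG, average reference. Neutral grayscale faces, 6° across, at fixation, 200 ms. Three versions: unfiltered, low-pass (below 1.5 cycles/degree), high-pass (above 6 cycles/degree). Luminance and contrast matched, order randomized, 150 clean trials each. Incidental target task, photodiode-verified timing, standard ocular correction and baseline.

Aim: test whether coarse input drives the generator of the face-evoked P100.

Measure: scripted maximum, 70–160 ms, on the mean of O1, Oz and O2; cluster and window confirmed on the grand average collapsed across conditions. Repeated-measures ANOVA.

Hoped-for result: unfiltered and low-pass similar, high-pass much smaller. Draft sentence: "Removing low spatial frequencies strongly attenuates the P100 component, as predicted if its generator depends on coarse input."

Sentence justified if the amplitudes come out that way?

The design deals with the usual alternatives. Matching removes overall luminance and contrast differences, randomization handles order, and 150 clean trials per condition should keep noise bias in the maximum small and comparable. High-pass faces may delay the peak, but a window extending to 160 ms allows for a substantial shift.

The harder step is from a smaller voltage to a weaker generator. The voltage at O1, Oz and O2 sums all concurrent sources, so that inference requires the other contributions to be similar across conditions. Here there is reason to expect otherwise. Fine detail at fixation tends to evoke a strong early negativity over the occipital midline, the C1 or N80, which grows and can peak later as spatial frequency rises. Contrast-matched faces above 6 cycles/degree are well suited to eliciting it, and it can extend into the P100 period, although results with high-pass faces differ between labs. An unchanged positive generator plus a larger overlapping negativity would then produce exactly the hoped-for result.

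The safeguards do not separate these accounts. Choosing the cluster on the collapsed average limits selection bias, but can conceal differences in topography between conditions. The scripted maximum still measures the sum, and more trials only make that sum more precise. Similar unfiltered and low-pass amplitudes do not settle it either, since the contrast energy of an unfiltered face lies mostly at low frequencies.

The existing 64 channels can help. Condition-specific waveforms and scalp maps showing a midline negativity alongside preserved lateral positivity, around PO7 and PO8, would favour cancellation. A reduction across an otherwise unchanged topography would favour attenuation.

The sentence is therefore not justified by those amplitudes alone. The authors should report that "high-pass filtering reduced the positive peak at medial occipital electrodes" and make any claim about the generator conditional on that topographic comparison.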